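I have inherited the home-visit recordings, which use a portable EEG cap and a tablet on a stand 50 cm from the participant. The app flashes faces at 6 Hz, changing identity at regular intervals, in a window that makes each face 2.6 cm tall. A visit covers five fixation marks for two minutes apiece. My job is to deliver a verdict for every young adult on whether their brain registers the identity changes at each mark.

First I need the visual angle: 2 × arctan(2.6/100) is about 3°. That looks convenient, with every feature near the fovea, but the identity signal will be feeble and results can still vary between marks. I would expect roughly six people in seven to miss significance somewhere.

I'll make the faces 5.9 cm tall, about 6.7°, since going larger adds little detection. For shortened visits, I'll keep one mark just below the nasion, a reasonable though tentative compromise. Portable equipment may give different rates, so I'll check on colleagues first.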